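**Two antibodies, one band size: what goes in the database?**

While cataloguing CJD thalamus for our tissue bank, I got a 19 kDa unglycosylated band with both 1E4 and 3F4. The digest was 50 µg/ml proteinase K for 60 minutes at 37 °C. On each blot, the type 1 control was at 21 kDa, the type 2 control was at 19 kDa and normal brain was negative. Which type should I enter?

**Best answer:** Enter type 2. The time to distrust a 19 kDa signal from 1E4 is after only 5–10 µg/ml proteinase K, when type 1 and protease-sensitive abnormal PrP can produce it too. Typing depends on what remains above 25 µg/ml.

You used 50 µg/ml, your controls confirm that this was sufficient, and 3F4 sees the same band. Underdigestion is therefore not a concern, and the standard interpretation holds. Save the antibodies and digestion conditions with the record, and move on to your next sample.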